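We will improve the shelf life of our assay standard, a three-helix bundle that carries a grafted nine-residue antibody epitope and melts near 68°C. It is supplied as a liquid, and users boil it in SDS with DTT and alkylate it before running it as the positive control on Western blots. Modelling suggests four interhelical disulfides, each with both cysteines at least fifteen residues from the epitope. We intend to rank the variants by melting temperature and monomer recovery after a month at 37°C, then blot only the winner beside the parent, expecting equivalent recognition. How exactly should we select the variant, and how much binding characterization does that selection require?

Why does stabilizing a scaffold usually call for binding studies? New crosslinks can bend an epitope or lock it out of reach. That matters when the antibody meets the folded protein. Will it meet that form here? No. Users boil the standard in SDS, reduce it and alkylate it. The antibody sees a denatured chain carrying the same nine residues, and the parent already serves in that format.

Could the disulfides survive preparation? A very stable bundle can protect buried bonds from DTT. But boiling in SDS with excess reductant is a harsh treatment for a small bundle that starts with a melting point of 68°C. I think survival is unlikely. Alkylation then prevents the bonds from reforming during transfer.

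Could the substitutions themselves interfere? Each cysteine is at least fifteen residues from the epitope. Neither the mutation nor its alkyl group should touch a short linear binding site. Some refolding on the membrane is possible, but the crosslinks could no longer enforce it. The planned blot would expose any large change in recognition or transfer.

What about storage? Added cysteines can form bonds between molecules and cause aggregation. The month at 37°C tests for that directly, provided monomer is measured without reduction. It also comes closer to shelf life than melting temperature does, so I would give it more weight.

I would go ahead as planned, and I am confident that equivalent recognition is the right expectation. Choose the variant with the highest soluble monomer recovery, provided it beats the parent. Use melting temperature to break ties. Then blot the winner beside the parent at equal, nonsaturating loads, using the users' preparation. A comparable band at the expected size is all the binding characterization this selection needs. I see no reason to measure affinities or blot the other variants.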